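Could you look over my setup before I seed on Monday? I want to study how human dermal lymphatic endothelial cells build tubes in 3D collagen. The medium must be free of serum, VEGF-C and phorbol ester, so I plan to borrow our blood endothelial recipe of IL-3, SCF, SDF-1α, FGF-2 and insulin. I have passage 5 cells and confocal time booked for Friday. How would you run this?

Keep those five factors, but add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin from the first feed, immediately after polymerization. With the factors alone, these lymphatic cells mostly make cords that seem to fall apart. The drugs are intended to oppose that regression.

Renew everything on Wednesday and fix on Thursday. Expect branched, hollow networks at 48–72 hours, and confirm the lumens in CD31-stained confocal cross-sections. The evidence is mainly images from one laboratory, so run some factors-only gels alongside.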